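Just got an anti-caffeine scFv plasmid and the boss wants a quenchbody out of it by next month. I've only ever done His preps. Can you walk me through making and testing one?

A quenchbody is essentially a His prep plus a dye coupling. A dye near the N-terminus is quenched by the antibody's tryptophans and brightens when antigen binds. Sequence the plasmid first, since some caffeine binders are actually nanobodies, and add a short N-terminal tag with one cysteine and a flexible linker. Order two or three linker lengths now, along with TAMRA maleimide.

Express in SHuffle cells overnight at 16°C with about 0.4 mM IPTG, or periplasmically if there is a signal peptide, keeping the tag after its cleavage site. Purify on nickel without DTT.

Treat about 100 µg with immobilised TCEP for 30 minutes, remove the beads, and add tenfold excess dye at pH 7.0 to 7.2 for two hours in the dark. Rebind to nickel, wash thoroughly, elute and desalt. Check an unfixed gel for free dye, the usual killer of the response, and aim for about one dye per protein.

Titrate 10 nM protein in PBS with 0.05% Tween 20 against 1 nM to 1 mM caffeine, exciting near 545 nm and reading near 580 nm. Include zero-caffeine and dye-only controls. A 1.5 to twofold rise is a respectable start.

If it stays flat, add 7 M guanidine with DTT. Brightening means the dye was quenched, so check caffeine binding. Otherwise, try another linker or ATTO 520. Warn your boss that some antibodies never respond well.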